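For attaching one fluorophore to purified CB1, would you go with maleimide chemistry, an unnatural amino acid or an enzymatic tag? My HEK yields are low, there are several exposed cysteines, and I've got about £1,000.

I'd use an enzymatic tag, specifically ybbR labelled by Sfp. It's only eleven residues, leaves your cysteines alone and rarely costs much expression. Maleimide labelling would mean removing and revalidating several cysteines, while amber suppression would cut your yield further.

1. Put the tag at the C terminus on a short flexible linker, followed by your affinity tag. CB1's long N terminus is prone to proteolysis and hampers expression, so shortening it may also improve your yield.

2. Buy Sfp and one ready-made CoA dye conjugate. Allow roughly £150 for cloning, £500 for these reagents and the rest for cleanup, but get quotes first. Sfp is also easy to make in E. coli.

3. Start with 1 to 5 µM receptor, 1 µM Sfp and 10 to 20 µM conjugate in 50 mM HEPES pH 7.5, 150 mM NaCl and 10 mM MgCl2, with your usual detergent, CHS and ligand. Leave out EDTA, and compare 30 minutes at room temperature with overnight at 4 °C.

4. Label on FLAG or Strep resin if possible, so enzyme and dye wash away with little receptor loss. Sfp is often His-tagged and would stay on nickel. Finish with size exclusion, and choose a sulfonated dye because hydrophobic ones linger in micelles.

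5. Check in-gel fluorescence, dye-to-protein ratio and ligand binding. A reaction without Sfp reveals nonspecific sticking. If labelling is below about 70%, add more enzyme, then lengthen the linker.

Sortase with a dye-bearing peptide is a good fallback for terminal labelling. SNAP-tag is simpler still if you only need to track the receptor and can tolerate an extra 20 kDa.

My choice changes if the dye must report helix movement, which a terminal tag is unlikely to do. Then I'd use maleimide on a published minimal-cysteine CB1 background, keeping the essential disulfide in the second extracellular loop. Compare the stability of versions with and without the palmitoylated cysteine after helix 8, purified in your final detergent, since losing it may destabilise the receptor there even if membranes look normal. If you keep it, check that it doesn't take up dye, as palmitoylation is often partial. Turn to an unnatural amino acid only if you can't get a stable, functional, singly labelled receptor this way.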